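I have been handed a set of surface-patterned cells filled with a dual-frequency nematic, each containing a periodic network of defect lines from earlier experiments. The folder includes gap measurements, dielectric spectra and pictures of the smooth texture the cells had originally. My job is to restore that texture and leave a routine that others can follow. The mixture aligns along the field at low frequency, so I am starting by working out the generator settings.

My first thought is to stand the director upright and let go. But the network is metastable, and turning the bulk need not carry it over the barrier into the smooth state. I could see a dark field under voltage and still get pieces of grid back afterward. Turning up the amplitude would not guarantee anything.

I need to disturb the lines themselves. Near the crossover the director fluctuates strongly, even though the dielectric anisotropy passes through zero, and that is what I will use.

1. I will check that the smooth texture is the lowest-energy state and that the anchoring pattern has no defects requiring lines. The original pictures are encouraging on both counts.
2. I will read the crossover from the spectra at my working temperature, or find where the field's aligning effect reverses.
3. I will sweep downward through it at constant, moderate amplitude. For a crossover near 1.7 kHz, that means 5 kHz to 1 kHz at 8 Vrms. Warming raises the crossover, so my range must cover that drift.
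4. I will allow tens of seconds and watch for flickering and breakup. Surviving lines call for a slower sweep or more voltage, and thicker cells may need extra tuning. Heating goes roughly as frequency times voltage squared, so I will keep both modest.
5. I will hold below crossover until the view is mostly vertical and free of lines, then turn the drive off.
6. I will examine the relaxed cell with the polarizers in and out. Isolated boundaries between shifted domains can stay, but any periodic patch counts as failure.

The basis for this is qualitative, and nobody has established the best sweep speed or excluded very long low-frequency holds. I will repeat the cycle on these cells before passing the routine on.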